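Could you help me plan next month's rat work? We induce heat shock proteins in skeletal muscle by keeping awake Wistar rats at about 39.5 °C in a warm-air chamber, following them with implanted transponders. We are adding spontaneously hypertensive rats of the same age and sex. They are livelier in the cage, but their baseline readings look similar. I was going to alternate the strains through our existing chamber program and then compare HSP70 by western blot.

Establish the new strain's setting first. In mice, the air temperature that produces a 39.5 °C body can differ between strains by about 5 °C, and resting readings do not reveal which will overheat. If your rats differ too, extra HSP70 could simply mean hotter animals. Activity might contribute, though that is untested. The evidence is limited and comes from mice, so check it directly in your rats.

1. Settle rat-specific stopping limits, fluids and gradual cooling with your veterinarian.
2. Take two or three rats, at least three days after implantation, and start about 5 °C below your Wistar setting, at your usual humidity.
3. Check them at five-minute intervals until steady, then at least every twenty minutes.
4. Go up by 0.5–1 °C only when they settle below target.
5. As provisional limits, back off near 40 °C, and remove and cool a rat at 40.5 °C or on any distress.
6. Keep the setting that holds every rat in range for a whole session.

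Run your blots on animals matched for body temperature, and publish both settings.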